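When you test an energy function by asking whether a known structure outscores decoys, a weak decoy search can make a faulty function look correct. In fixed-backbone RosettaDock on fairly rigid protein complexes, standard random-start docking, even with about 120,000 decoys, can leave non-native funnels deeper than the native one almost unsampled. At similar cost, the replica-exchange protocol ReplicaDock reaches lower refined energies and often exposes such funnels.

The usual comparison leans towards passing because the native is placed in its funnel, while competitors must be found. Random starts probably miss them because each short search stays near its starting pose and refinement is only local, although they may instead reach those regions and optimise them poorly.

ReplicaDock also differs in run length, temperatures, moves, constraints and pose selection, so copy the whole protocol before varying its parts.

1. Run four low-resolution trajectories of five million unbiased Monte Carlo steps. Use three temperatures spanning bound to unbound states, with about 25% exchange. Attempt swaps and save poses every 1,000 steps. Keep the partners close using an encounter constraint with an 8 Å gap, and cap the contact reward at −10 Rosetta units in two trajectories.
2. Discard only the hottest level and poses with interchain_cen above 10. Refine the remaining 36,000 or so.
3. Run 1,000 identical refinements of the unbound monomers superimposed on the known complex. Overlay both sets, plotting interface energy against interface RMSD.
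4. Look for populated non-native funnels below the native. Before blaming the score, check that they persist with bound backbones and equal refinement effort, since unbound backbones or fewer refinements could handicap the native.

Alternatively, generate 54,000 ZDOCK poses and refine the top 36,000 identically. This also beats random starts, at about 1% of the search cost before refinement, but generally gives higher energies and slightly fewer distinct funnels than ReplicaDock. Both sometimes miss basins, so neither proves that no deeper funnel exists.

Don't assume that this carries over to newer Rosetta energies, other docking programs, flexible backbones or restrained docking.

If random-start decoys already clearly outscore the relaxed native, go straight to the checks in step 4. Unsampled basins don't matter if you only rank fixed poses or refine a known binding mode. For predicting complexes, ZDOCK plus refinement beats both Rosetta searches overall.

Before accepting a random-start pass, run the stronger search. Fail the target if a clearly deeper non-native funnel survives the checks. Pass it provisionally if the native stays lowest with unbound backbones and independent trajectories sharing a cap setting populate the same regions. Otherwise, call the result inconclusive.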